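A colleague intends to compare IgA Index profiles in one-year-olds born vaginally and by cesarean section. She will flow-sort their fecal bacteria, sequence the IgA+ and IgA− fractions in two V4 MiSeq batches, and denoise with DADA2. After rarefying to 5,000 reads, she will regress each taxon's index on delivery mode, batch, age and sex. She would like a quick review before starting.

The plan needs one more variable. Equal rarefaction leaves the overall index profile associated with the original read imbalance between paired fractions, for reasons that remain unsettled. She should compute log2(IgA+ reads / IgA− reads) from the raw totals, check that the delivery groups overlap on it, and test it with batch by PERMANOVA. It should then join batch in her regressions.

Because this addition is not proven to give truer estimates, her original model should stay too. I recommend proceeding, with the two sets of results reported side by side.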